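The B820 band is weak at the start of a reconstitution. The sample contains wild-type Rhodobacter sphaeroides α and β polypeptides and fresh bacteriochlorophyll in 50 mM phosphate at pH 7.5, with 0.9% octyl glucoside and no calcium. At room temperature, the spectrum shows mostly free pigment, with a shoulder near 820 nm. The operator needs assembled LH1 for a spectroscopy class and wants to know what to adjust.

Check which polypeptides are in the tube before changing the buffer. Ionic strength is a concern with marginally stable engineered pairs, whose weak calcium-free assembly can disappear in phosphate or salted Tris and so mimic a calcium requirement. Those pairs should be tested near 0.02 M. This sample contains the wild-type pair, which needs no calcium and assembles about as well in phosphate as in low-salt Tris. Keep the phosphate and continue the standard procedure.

The likely cause is that the detergent is still too concentrated for much subunit to form. Dilute with detergent-free buffer to 0.75% octyl glucoside, let the sample settle, and record a spectrum. Continue toward about 0.64%, looking for the largest B820 band relative to free pigment. Use that ratio because dilution also changes the overall absorbance. Then chill to 4 °C and scan for the longer-wavelength LH1 band.

If B820 stays weak, check the pigment's condition and the amounts of both polypeptides. Do not add CaCl₂, which is unnecessary for this pair and would precipitate with the phosphate.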